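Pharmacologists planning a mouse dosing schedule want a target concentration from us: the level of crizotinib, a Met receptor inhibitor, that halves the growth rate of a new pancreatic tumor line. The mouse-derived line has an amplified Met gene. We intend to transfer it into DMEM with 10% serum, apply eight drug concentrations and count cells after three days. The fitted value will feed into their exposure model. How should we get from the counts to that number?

The medium has no added hepatocyte growth factor (HGF), the ligand for Met. To see why that matters, follow how a count arises.

A well starting with N0 cells and completing D doublings ends with N = N0 × 2^D, so D = log2(N/N0). At drug concentration c, the relative growth rate is R(c) = D(c)/D(0), where D(0) comes from solvent controls. The pharmacologists want the concentration at which R is 0.5.

Everything therefore rests on the denominator. As D(0) approaches zero, counting noise dominates R, and the fitted concentration becomes meaningless. Amplification does not guarantee a usable denominator: one Met-amplified line from a recurrent mouse mammary tumor stalls in serum-containing medium without HGF. With HGF it proliferates, and crizotinib suppresses that proliferation. Laboratories' findings are not uniform, so measure D(0) both ways in the pancreatic line before fitting anything.

1. Wash away the old medium, seed replicate wells and measure N0.
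2. Set up solvent, 500 nM crizotinib, solvent with 250 ng/mL HGF, and crizotinib with that same HGF dose. Treat the HGF dose as a starting point.
3. Count after three days and calculate D for every well.
4. Compare the two solvent groups to find how much growth depends on HGF. Compare drug with solvent within each medium to find the inhibition.
5. Choose the medium. If neither solvent group grows, fix the culture and postpone the fit. If both grow equally well, use ordinary medium. If HGF only improves growth, carry both media forward. If growth requires HGF, include it in maintenance flasks and every assay well.
6. Run the eight concentrations, calculate R against solvent controls in the same medium, and find where the curve crosses 0.5.

Send the pharmacologists that concentration together with its HGF condition, and send both values if you carried both media forward.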